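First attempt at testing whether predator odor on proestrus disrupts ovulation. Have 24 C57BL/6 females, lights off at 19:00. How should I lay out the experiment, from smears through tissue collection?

I'd run two groups of twelve, predator odor and a handled control, with oviduct egg counts the next morning as the primary outcome. That can detect a large effect, and more groups would spread the animals too thin.

Use adults of about 10 to 16 weeks, handle them for a week, then take vaginal lavages at the same time each morning for two weeks. Enroll mice after two cycles of four to five days, randomizing each as she reaches proestrus (mostly nucleated epithelial cells). Group-housed females often cycle poorly, and a little soiled male bedding in every cage helps.

Assuming a 12:12 schedule, expose from about 13:00 to 20:00 to cover the lead-up to the LH surge and its expected peak near lights-out. TMT is easy to standardize, and 10 to 35 µL on filter paper in a perforated container is a reasonable start. Cat-worn cloth is more natural and less irritating, but more variable. Give controls water in identical cages in a separately ventilated room, and handle them first. Film the first 15 minutes for freezing and avoidance, so a negative result is interpretable, and use dim red light after 19:00. I'd skip serial bleeds this time, since they add stress.

Collect between 09:00 and 11:00 the next day. Take a final smear, euthanize, remove both oviducts intact, and open each ampulla in M2 or saline. Disperse the cumulus in about 0.3 mg/mL hyaluronidase and count blind, expecting roughly six to ten eggs in controls. If an ampulla is flat or empty, tease open the whole oviduct with fine needles before scoring zero, and record egg position as well as number. An occasional stressed mouse has eggs further down, apparently from early ovulation, and would otherwise be scored as blocked. Weigh the uterus and fix both ovaries. In mice without eggs, fresh corpora lutea suggest missed ovulation, while large unruptured follicles suggest blockade or delay.

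Compare the proportion ovulating (eggs anywhere in the oviduct) by Fisher's exact test and report all counts, including zeros, noting any mice with eggs beyond the ampulla. Check your first few controls as they come through, and fix the staging before continuing if they aren't ovulating. If odor works, follow up with a butyric acid control for pungency and a collection one day later for delay.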